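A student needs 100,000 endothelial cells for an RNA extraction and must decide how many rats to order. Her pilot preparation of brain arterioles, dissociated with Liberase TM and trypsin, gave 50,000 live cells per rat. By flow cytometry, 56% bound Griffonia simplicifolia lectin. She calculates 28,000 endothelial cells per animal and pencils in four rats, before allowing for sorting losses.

**1. What must she do before ordering?**
She must recount endothelium as CD31-positive, CD11b-negative live single cells, then divide 100,000 by that yield per rat.

**2. Why will four rats probably fall short?**
The lectin marks mouse brain endothelium, but in these rat digests her 56% is probably smooth muscle. She may need twice as many animals, or more.

**3. How can she check, given that findings differ between labs?**
She should co-stain with lectin-FITC and anti-CD31-PE, expecting separate populations, and test sorted lectin-positive cells for Acta2 and Myh11 enrichment.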